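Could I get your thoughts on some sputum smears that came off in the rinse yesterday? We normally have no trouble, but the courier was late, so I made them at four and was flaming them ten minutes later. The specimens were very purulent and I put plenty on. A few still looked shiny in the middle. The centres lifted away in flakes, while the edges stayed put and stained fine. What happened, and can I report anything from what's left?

The smears were almost certainly too thick and still wet when flamed. The shiny centres never fixed, while the thin, dry edges did.

Assuming these were for AFB, you can report unequivocal bacilli in intact edges as a provisional positive, confirming and grading on a repeat because flakes can transfer between slides. Don't report negatives, since most of the material was lost.

- Remake them from the remaining sputum, or request fresh specimens.
- Spread over about 2 by 1 cm, thin enough to read print through.
- Dry until completely matt, usually 30 minutes, before flaming, and rinse gently.

Next time the courier is late, use a slide warmer in the cabinet or refrigerate the specimens overnight. Disinfect the rack and sink too, as those flakes may be infectious.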